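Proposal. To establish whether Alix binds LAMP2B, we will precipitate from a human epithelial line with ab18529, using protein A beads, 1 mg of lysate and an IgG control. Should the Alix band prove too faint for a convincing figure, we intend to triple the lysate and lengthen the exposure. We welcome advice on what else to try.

Review. The fallback amplifies a weak signal without establishing whose signal it is. Whenever a capture reagent collects a relative of its target, that relative's companions come too, and scaling up increases both together.

Here ab18529 brings down substantial LAMP2A, probably because the isoform tails are related, and LAMP2A associates with Alix. A darker band could therefore give LAMP2B a partner it doesn't have, while the IgG lane stayed clean.

I would spend the extra lysate on a parallel pulldown with anti-LAMP2A ab18528, and blot both eluates with both isoform antibodies. If the ab18529 eluate contains LAMP2A, repeat in cells with exon 9A disrupted, confirming that LAMP2B and Alix remain in the input. Assign Alix to LAMP2B only if the band survives there and vanishes from cells lacking LAMP2B.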